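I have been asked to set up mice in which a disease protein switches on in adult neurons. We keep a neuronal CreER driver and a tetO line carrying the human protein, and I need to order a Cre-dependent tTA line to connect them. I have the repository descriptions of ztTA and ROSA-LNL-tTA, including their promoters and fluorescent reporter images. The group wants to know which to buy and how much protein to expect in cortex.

The tempting move is to order ztTA for its strong CAG promoter and better reporter performance. But my protein needs excision, tTA production and responder activation to succeed in the same neurons, and failure at any step can leave me with nothing. With neuronal CreER and tetO-APP, ztTA can give no detectable transgene, whereas ROSA-LNL-tTA gives roughly two to three times endogenous APP. That is the closest complete cross to mine, so I will start with ROSA-LNL-tTA and promise no expression until I have tested it.

1. I will breed about four mice per group: nontransgenic, responder only, tTA line plus responder, and heterozygous triples with and without tamoxifen.
2. I will induce at about eight weeks and harvest two weeks later. The reference regimen is 180 mg/kg intraperitoneally on five consecutive days. It can kill mice, especially older ones, so I will check tolerability first.
3. I will blot with a human-specific antibody, 6E10 in the case of APP, alongside a known positive lysate. This tells me whether there is any transgene at all.
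4. I will measure total protein, using Y188 for APP, with standards spanning 0.5 to 4 times endogenous. Fold expression is each target/GAPDH ratio divided by the nontransgenic mean ratio, so 1 means nothing was added.
5. I will judge leak in untreated triples, since a Cre reporter may leak differently.
6. If expression is absent, I will check stop-cassette excision and tTA transcripts, or switch tTA lines.

I also need to ask what the mice are for. Two- to threefold APP may suit seeding or circuit work, but plaques within a year usually need five- to tenfold, depending on the mutations.

The evidence against ztTA is narrow, its cause is unknown, and another responder could change the ranking. My own blot will decide whether we expand the colony.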